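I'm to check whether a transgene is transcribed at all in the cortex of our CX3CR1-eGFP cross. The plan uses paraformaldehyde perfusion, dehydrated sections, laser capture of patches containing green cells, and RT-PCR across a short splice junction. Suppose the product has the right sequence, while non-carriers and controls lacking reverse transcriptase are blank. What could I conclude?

We'd be shielding a signal that might survive anyway, as bacterial DNA in ethanol-stored milk can survive digestion meant for host DNA. Underrating survival matters when the shield costs needed information. In sequencing it does, because fixation degrades RNA, whereas sucrose perfusion and overnight immersion keep bright eGFP visible through dehydration with integrity numbers above 8.

I may well lose RNA too. But my question is only about presence, and losing molecules cannot create a correctly spliced product. Better RNA would give the same answer. I would conclude that the transgene is transcribed in cortex, and I'll run the plan as written.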